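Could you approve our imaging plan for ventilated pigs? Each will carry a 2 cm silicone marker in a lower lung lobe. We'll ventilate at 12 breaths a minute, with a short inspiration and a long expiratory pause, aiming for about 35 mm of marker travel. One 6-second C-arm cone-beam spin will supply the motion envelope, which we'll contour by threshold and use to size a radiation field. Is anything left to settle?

Yes, the marker will divide its time very unevenly along its path. A tomographic image is assembled from many directions, and a place occupied only in passing is seen from few of them. It comes out as a weak, misshapen smear, even when the acquisition covers a full cycle.

Your expiratory pause will give a solid marker at exhale, while inspiration may leave nothing to contour. I suspect that the envelope will be too small, and that the marker would leave your field on every breath.

In a lung phantom, this failure is sudden. A 2 cm target with exhale-weighted motion matches the 4DCT maximum intensity projection up to 10 mm amplitude from center, but from 15 mm it shows only about 1.2 times its static volume, or at most 40% of the envelope. Your amplitude is 17.5 mm. Pigs and C-arms may have a different threshold, so first image one animal with both the spin and 4DCT at these ventilator settings. Register on the spine and compare. Straight travel should sweep about 15 cc. If the spin gives nearer 5 cc, size your fields from 4DCT.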